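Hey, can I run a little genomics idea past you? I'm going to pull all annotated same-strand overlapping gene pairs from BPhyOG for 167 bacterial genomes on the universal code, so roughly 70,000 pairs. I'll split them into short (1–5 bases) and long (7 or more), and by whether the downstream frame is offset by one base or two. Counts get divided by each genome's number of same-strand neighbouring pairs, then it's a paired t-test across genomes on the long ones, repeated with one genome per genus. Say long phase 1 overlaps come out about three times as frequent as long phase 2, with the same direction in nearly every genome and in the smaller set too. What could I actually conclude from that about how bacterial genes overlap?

BPhyOG derives overlaps from annotated gene coordinates, and an overlap's length fixes its phase. Your normalization accounts for how many neighbouring pairs each genome has, pairing compares the phases at the same base composition, and the genus subset limits the weight of close relatives.

I did wonder about spurious genes and pseudogenes, since some will be in there. But to turn an even split into three to one, they would have to make up at least half of all long overlaps, fall overwhelmingly in one phase, and do so in nearly every genome. That isn't plausible, and errors spread evenly across phases would only shrink the ratio.

So you could conclude that long same-strand overlaps have a strong, widespread bias toward phase 1, about threefold, which isn't driven by a few heavily sequenced genera. That describes the pattern without establishing its cause. It needn't mean that selection favours phase 1, because ordinary codon usage supplies potential start codons at different rates in the two shifted frames.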